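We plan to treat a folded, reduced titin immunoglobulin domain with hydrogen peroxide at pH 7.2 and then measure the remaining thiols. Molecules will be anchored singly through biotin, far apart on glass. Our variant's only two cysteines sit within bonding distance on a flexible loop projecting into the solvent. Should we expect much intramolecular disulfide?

Most people would worry about bonds between molecules, but yours are anchored too far apart to meet.

A subtler question is whether anything stands between reagent and target, since poor entry can pass for poor reactivity. An inward-facing transporter cysteine, for instance, escapes a modifying reagent until detergent opens the cell membrane. Titin's fold probably shelters its buried pairs similarly: they can remain largely reduced through days of 0.3% peroxide, although most oxidize overnight when 1 mM CuCl₂ is included.

Such shelter is available only inside the domain. Your pair projects into solution, where peroxide alone works well, so expect good disulfide formation and a corresponding fall in free thiols. Treat without copper, rinse, and run your assay as planned.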